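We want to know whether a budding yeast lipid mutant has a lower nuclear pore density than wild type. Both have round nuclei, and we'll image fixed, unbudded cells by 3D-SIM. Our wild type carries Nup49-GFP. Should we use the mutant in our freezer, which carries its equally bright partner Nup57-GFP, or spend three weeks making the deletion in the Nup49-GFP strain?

Lipid mutants raise fears of misshapen envelopes and bad area estimates, but your nuclei are round. I'm more concerned that the freezer option counts one structure through two different components. Such a count can depend on the component chosen, so a change of label can pass for biology. Here the label would change with genotype, and could either invent a density defect or conceal one.

In fission yeast, pore counts differ reproducibly between tagged nucleoporins, even equally bright partners, and nobody knows why. For budding yeast this is only a suspicion, which you could test by imaging both tags in wild-type cells, side by side, over independent replicates.

I would spend the three weeks. Image the Nup49-GFP mutant and wild type in every experiment, with fixed detection settings. Divide each density by that experiment's wild-type mean, and report the ratios across replicates. If you later use the freezer strain for confirmation, give it its own Nup57-GFP wild-type baseline.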